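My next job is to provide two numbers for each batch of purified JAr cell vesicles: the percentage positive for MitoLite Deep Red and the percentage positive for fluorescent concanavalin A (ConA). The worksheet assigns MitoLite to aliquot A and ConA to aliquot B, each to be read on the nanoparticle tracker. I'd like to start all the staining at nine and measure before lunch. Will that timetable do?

These two names make me pause, because JAr vesicles incubated with both dyes at once show little or no MitoLite signal on the tracker. If I needed both labels on the same particles, I would incubate with MitoLite and only later bring in ConA.

But the worksheet puts one dye in A and the other in B, and the aliquots are measured individually. Whatever lies behind the interference, ConA can't affect a tube that it never enters. Starting at the same time on the clock is harmless. Nor does the request include double positives, so I have no reason to combine anything. These are ordinary single stains, the very references I would use to judge a dual stain.

I'll keep incubation times consistent across batches, protect the tubes from light, and dilute in PBS for reading. Each percentage will be that aliquot's fluorescent concentration divided by its own scatter concentration, multiplied by 100.

The timetable stands. I'll start A and B together at nine and report the two values for each batch.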